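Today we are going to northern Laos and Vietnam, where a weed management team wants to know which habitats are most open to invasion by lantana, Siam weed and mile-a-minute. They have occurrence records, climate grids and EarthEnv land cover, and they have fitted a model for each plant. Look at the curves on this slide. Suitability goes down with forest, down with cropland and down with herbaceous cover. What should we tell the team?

First, map the winning score in every pixel. Take the maximum across all land classes, even unused ones, skipping open water. Now ask whether the records and suitable areas sit lower on that map than the background points do.

Why? These numbers reflect both what grows there and whether the source maps agree. When the maps quarrel, every class loses, and our weeds seem to avoid everything. If the maximum is low, tell the team that the cover there is uncertain. Save the word "edges" until fieldwork or sharper independent images support it.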